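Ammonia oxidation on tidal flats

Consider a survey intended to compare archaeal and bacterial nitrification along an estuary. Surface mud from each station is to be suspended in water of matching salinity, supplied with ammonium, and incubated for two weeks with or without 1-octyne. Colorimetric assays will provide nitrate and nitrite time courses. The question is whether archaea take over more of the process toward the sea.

An inhibitor separates two groups only if it stops one of them. In ammonium-amended slurries of shallow stream sediment, ammonia-oxidizing bacteria continue to grow under the standard octyne dose, even when it is renewed, and attributing the residual nitrate to archaea exaggerates their role. This has not been established for estuarine mud, so the survey should measure bacterial growth at every station.

Prepare three amended treatments, containing no inhibitor, 4 µM octyne or 6 µM acetylene, together with an unamended control. Take rates from the sum of nitrate and nitrite. Quantify bacterial and archaeal amoA by qPCR in initial and final samples, and compare the bacterial increase under octyne with that in the uninhibited slurry.

An increase in neither calls for a longer incubation. An increase confined to the uninhibited slurry justifies the conventional subtraction, although comammox remains unresolved. An increase under octyne, accompanied by nitrate production, shows incomplete inhibition. Report such stations as "octyne-resistant nitrification," and draw the seaward trend in archaeal share only from stations where octyne demonstrably stopped the bacteria.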